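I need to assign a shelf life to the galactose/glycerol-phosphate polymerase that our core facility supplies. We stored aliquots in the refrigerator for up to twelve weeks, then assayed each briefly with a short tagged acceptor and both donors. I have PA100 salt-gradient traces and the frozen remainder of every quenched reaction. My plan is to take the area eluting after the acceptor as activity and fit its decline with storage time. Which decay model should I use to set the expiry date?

Reassess the saved reactions by 25% PAGE before fitting any model. An aging preparation may still add several repeats, but galactose's shift toward earlier elution offsets glycerol-phosphate's shift toward later elution. Even five repeats can stay with the acceptor peak. Your late area could therefore vanish while useful activity remains, making the shelf life look too short.

Add an equal volume of 2 M sucrose to each sample. Run unreacted acceptor on every gel, with enzyme-free, acceptor-free and single-donor controls, and establish that known short products separate. Capture fluorescence, then apply Alcian blue and silver. Count acceptor-dependent ladders or smears distinct from single transfers as polymerization.

To estimate remaining activity, compare each lane with reactions from a dilution series of fresh enzyme under identical conditions. Treat this as approximate, and check that your dilutions give distinguishable patterns. If the logarithm of remaining activity falls linearly with storage time, with slope −k, the time to your lowest acceptable fraction f is −ln(f)/k. Otherwise, use the last storage time that meets your threshold.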